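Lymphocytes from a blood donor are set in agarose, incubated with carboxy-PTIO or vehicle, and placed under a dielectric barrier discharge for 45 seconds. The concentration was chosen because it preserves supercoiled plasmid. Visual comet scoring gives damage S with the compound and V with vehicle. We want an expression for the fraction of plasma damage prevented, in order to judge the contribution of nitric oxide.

First measure S₀ and V₀ in identically incubated, unexposed lymphocytes. Each exposed score contains its baseline plus plasma's increment, so comparing S with V confuses reagent damage with failed protection. The increments are S − S₀ and V − V₀, giving protection = 1 − (S − S₀)/(V − V₀).

This requires low, similar baselines. Although it shields plasmid, carboxy-PTIO can leave lymphocytes near 60% damage with or without plasma. Then S = S₀, falsely implying complete protection. Some other cells and assays show no harm, so check your own S₀. If it is high, change the conditions or scavenger.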